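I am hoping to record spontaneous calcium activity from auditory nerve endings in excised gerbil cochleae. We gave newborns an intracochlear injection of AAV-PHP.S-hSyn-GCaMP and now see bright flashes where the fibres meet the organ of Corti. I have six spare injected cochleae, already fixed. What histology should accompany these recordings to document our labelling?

Your flashes arise right where inner hair cells sit. Neonatal AAV-PHP.S can label most of those cells despite hSyn, so the signal may be partly theirs. Decalcify the spare cochleae and make 220 µm slices perpendicular to the modiolus. These preserve hair cell rows alongside their neurons, whereas thin axial sections sample too few. Stain for GFP, calretinin and parvalbumin, clear, and image confocally. In each turn, count labelled neurons and the fraction of hair cells brighter than mean non-neural background plus two standard deviations. Do this before calling the flashes neuronal.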